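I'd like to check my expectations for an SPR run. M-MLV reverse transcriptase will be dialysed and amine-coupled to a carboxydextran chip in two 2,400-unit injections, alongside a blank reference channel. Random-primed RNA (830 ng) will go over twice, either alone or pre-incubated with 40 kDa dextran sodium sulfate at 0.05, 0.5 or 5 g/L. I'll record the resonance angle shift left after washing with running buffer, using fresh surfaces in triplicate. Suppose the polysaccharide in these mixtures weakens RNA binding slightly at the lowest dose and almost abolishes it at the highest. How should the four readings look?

The angle shift reports retained mass of any kind, so the likeliest route to a misleading result is dextran sulfate (DSS) remaining on the enzyme in place of RNA. A polyanion could well compete by occupying the nucleic acid binding cleft. The blank channel has no enzyme and would miss this, while fresh surfaces would reproduce it faithfully.

To erase or reverse the trend, however, the DSS surviving the wash would have to give about as much signal as the RNA it excludes. A 40 kDa chain is roughly a tenth the mass of a 1,200-nucleotide RNA and gives somewhat less signal per unit mass. Long RNAs can cover several enzymes, which narrows that gap, but the doses also favour RNA as the stronger binder. Assuming an injection of roughly 100 µL, even 0.05 g/L DSS is about a sixfold mass excess, yet it only slightly weakens RNA binding. The negatively charged matrix also discourages nonspecific retention. A modest residual signal is therefore more likely than full replacement.

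The bulk refractive index of 5 g/L DSS could produce a sizeable jump during injection. That contribution is largely subtracted by the reference and disappears on washing, so it should not affect the chosen readout.

The four readings should form a descending series. RNA alone should give the largest retained shift, 0.05 g/L a slightly smaller one, 0.5 g/L probably an intermediate one, and 5 g/L the smallest, at a small fraction of the RNA-only value. The second injection may add less than the first as sites fill. The lowest reading need not reach zero, and injecting 5 g/L DSS alone over a fresh enzyme surface would show how much of that remainder could be polysaccharide.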